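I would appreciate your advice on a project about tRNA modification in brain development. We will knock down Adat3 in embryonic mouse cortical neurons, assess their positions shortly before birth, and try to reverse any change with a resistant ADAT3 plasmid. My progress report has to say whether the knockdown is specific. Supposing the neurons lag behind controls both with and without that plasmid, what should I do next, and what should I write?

That outcome is what you should expect, and it would be no reason to abandon the knockdown. ADAT3 works in a complex with ADAT2, and in these neurons positioning recovers only when you supply both.

Build that group in now. Co-electroporate the knockdown, resistant ADAT3 and active ADAT2 at embryonic day 14.5, using neuronal promoters, and score four days later. Titrate ADAT3 with its partner included, because underdosing gives incomplete recovery. In parallel, run a non-targeting control, knockdown with empty vector, and knockdown with each subunit separately. Check ADAT2 and the pair without knockdown as well. Should the pair fail in your hands, verify dose and expression before trying a second knockdown construct.

Once the pair restores positioning, you can safely write, "The defect is on-target and is rescued by ADAT3 with ADAT2." You can add that limited ADAT2 availability is the leading explanation for needing both. Asserting that lone ADAT3 aggregates, or that the knockdown destroys ADAT2, would overreach.

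Hold the report's verdict on specificity until you have scored the two-subunit brains.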